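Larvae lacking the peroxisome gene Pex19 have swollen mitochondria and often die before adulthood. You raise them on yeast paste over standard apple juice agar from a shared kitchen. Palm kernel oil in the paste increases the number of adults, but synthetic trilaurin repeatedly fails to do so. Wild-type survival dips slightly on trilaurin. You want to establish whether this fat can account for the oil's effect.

Question 1. Which experiment should come before any change to the supplement?

Answer. Test plain paste, trilaurin and oil with and without nipagin, in mutants and wild type, after confirming that the kitchen adds this common preservative. Keep dose and delivery fixed. Use at least five fresh, independent plates of 25 first-instar larvae per condition, and track microbes.

Question 2. Why is the original comparison inconclusive when all groups shared the agar?

Answer. Nipagin can damage mitochondria and may interact with one treatment alone. The wild-type dip hints that the trilaurin preparation is mildly harmful, and the two burdens could hide its entire benefit while the oil still works. That mechanism is unproven, and masking has been seen in only one mutant.

Question 3. How would you interpret the new counts?

Answer. Calculate trilaurin survival minus plain-paste survival on each agar. Masking is the nipagin-free value minus the nipagin value, with uncertainty estimated across plates. Beating the nipagin-free control shows sufficiency there, but accounting for the whole effect also requires matching the oil. Equal gains everywhere indicate only preservative toxicity.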